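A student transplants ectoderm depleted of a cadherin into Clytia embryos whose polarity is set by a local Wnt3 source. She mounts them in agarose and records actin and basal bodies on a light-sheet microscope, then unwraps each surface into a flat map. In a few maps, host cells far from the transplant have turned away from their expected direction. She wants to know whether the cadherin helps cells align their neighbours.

Score each graft's integration in the original three-dimensional volumes, with basal bodies hidden, before interpreting any map.

**1. What should she look for, and why?**

She should flag protrusion, a radial rosette, or a smooth border ringed by elongated cells, using ungrafted epithelium as her reference. An incompletely integrated graft can become an aboral pole and turn distant cells without any knockdown. Flat maps conceal its height.

**2. Which embryos can answer her question?**

Only flush, unflagged grafts count, compared with equally well-integrated controls that differ only in the knockdown. She should report flagged grafts separately for each treatment, because losing a cadherin might itself impair integration.

**3. Would reversal behind a graft settle the matter?**

It would not, since both causes produce it. An artefactual pole organises cells radially, flanks included. Strabismus or Flamingo knockdown reverses aboral neighbours while sparing oral and lateral ones, and a nearby Wnt3 source can mask this. These patterns rest on few embryos, so she should confirm any effect in flat mosaics made by blastomere injection.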